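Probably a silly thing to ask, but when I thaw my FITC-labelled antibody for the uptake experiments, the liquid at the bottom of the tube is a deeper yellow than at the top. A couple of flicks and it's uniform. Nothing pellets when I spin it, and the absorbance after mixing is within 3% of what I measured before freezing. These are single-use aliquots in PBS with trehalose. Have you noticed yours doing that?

I don't have tubes of my own, but that's a familiar and harmless effect of freezing. Ice excludes protein, salts and trehalose, concentrating them in the remaining liquid. On thawing, that dense solution sinks while the nearly pure ice floats and melts above it. It happens in unlabelled stocks too, and the FITC just lets you see it.

With no pellet and the absorbance within 3%, there's no sign that you've lost anything. Just thaw completely, flick and spin briefly before pipetting, since drawing from an unmixed tube would give you the wrong dose, and carry on with your uptake experiments.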